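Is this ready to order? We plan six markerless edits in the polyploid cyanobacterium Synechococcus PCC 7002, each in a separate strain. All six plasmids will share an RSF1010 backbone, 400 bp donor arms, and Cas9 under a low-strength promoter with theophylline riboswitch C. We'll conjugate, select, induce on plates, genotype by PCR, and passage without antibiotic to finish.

Best answer. Your regulatory parts all favour low output. That feels safe with a toxic protein, but a switch has two levels that matter, and lowering them doesn't widen the gap between them. You can end up with enough background to do harm and too little induced activity to be useful.

Here the background could kill recipients, while the induced Cas9 has to clear every wild-type chromosome. In Synechocystis PCC 6803, designs with the weaker PconII promoter edit poorly, probably for lack of enzyme, and riboswitch C is leaky as well as weak. That's only grounds for suspicion in your organism, but a shared fault would cost you all six constructs.

So pilot one edit before ordering the rest. Run your design beside the combination of strength and tightness that suits Synechocystis, which is Ptrc with its 5′ UTR and constant region, riboswitch B and untagged Cas9. Include a control lacking Cas9 expression to reveal losses from leak. Plate dilutions with and without theophylline, starting at 0.25 mM, and choose by surviving fraction times edited fraction.

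Also, RSF1010 may outlast your passaging. In Synechocystis it's removed with nickel-inducible PnrsB driving LVA-tagged MazF. That relies on the host's nickel regulators, so test it in the same pilot.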